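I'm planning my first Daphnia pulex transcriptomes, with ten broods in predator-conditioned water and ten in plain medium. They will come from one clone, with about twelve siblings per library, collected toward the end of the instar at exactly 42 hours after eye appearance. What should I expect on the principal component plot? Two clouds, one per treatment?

Your timer fixes how old the animals are, but leaves open how far they have developed. Shortly before a major physiological event, slight differences in progress move many genes together, and that is just the kind of variation a first component picks up.

You may therefore get two clouds, one of premolt broods and one of broods not quite there. If the slower cloud is mostly treated animals, you could mistake it for the predator response and call premolt genes repressed.

Such molt sub-stages can outweigh the cue even in exactly timed broods, and need not divide evenly between treatments. Plot about 500 highly variable genes, then color the points by kkv and nvd1, two markers that rise toward premolt. If they reveal a split, test cue only within sub-stages containing replicates of both treatments. Combine the two markers into a phase score and include it in the count model to absorb what variation remains.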